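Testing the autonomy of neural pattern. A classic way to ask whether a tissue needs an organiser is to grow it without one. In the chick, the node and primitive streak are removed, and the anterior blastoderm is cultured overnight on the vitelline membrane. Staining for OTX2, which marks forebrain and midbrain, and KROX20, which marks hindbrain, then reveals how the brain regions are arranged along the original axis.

Most beginners incubate the explant as cut, with space around it. The separated neural halves then meet in front and bulge backwards through the opening, often carrying OTX2 behind KROX20. This mechanical inversion mimics reversed polarity.

Instead, remove surrounding fluid and yolk and bring the cut margins into contact. Using a soldering iron at about 250°C, encircle the explant with small membrane burns near its edge. Together, these measures allow midline healing and preserve orientation. Their success rate is unmeasured, so use trial cultures to find a spacing that maintains contact without scorching.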